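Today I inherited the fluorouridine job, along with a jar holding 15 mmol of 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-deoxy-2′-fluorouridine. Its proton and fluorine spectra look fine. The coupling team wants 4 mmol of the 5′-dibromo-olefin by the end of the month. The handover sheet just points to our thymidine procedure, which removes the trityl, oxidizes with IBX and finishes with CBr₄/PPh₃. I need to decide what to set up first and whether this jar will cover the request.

I should benzoylate N3 first and leave the trityl alone until that is done. Following the handover sheet could turn most of the jar into a polar product that I cannot push onward with heat or time. Success with thymidine is no reassurance, because the fluorine changes the sugar pucker and may help uracil reach the aldehyde. That mechanism is speculative, but my decision does not depend on it.

I will commit 1 mmol initially. It gets 1.5 mmol of benzoyl chloride and 1.8 mmol of diisopropylethylamine in pyridine for 3–4 hours without heating. After workup comes an hour in 3% trichloroacetic acid in dichloromethane with 3 mmol of triethylsilane, then bicarbonate and a column. I want to see the NH gone and a new carbonyl at about 168–170 ppm before I weigh out any IBX.

The oxidation and olefination should together return a little over half, making about 35% from the jar. My other 14 mmol would thus give nearly 5 mmol, which is enough. If the small batch sticks at the TLC baseline, I will look for benzoyl loss before touching the rest.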